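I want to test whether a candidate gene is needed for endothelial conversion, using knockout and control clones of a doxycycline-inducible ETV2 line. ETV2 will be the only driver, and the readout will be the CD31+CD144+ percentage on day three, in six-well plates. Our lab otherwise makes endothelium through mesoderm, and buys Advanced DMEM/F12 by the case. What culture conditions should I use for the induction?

Best answer: Your assay needs controls that convert almost completely, and the nearest recipe to hand was built for another pathway. Whenever the medium itself limits a conversion, the fraction converted reflects both the cells' competence and their response to that medium. A difference between genotypes could then come from either.

Advanced DMEM/F12 is limiting in this system, with controls reaching only about 30%. Its insulin lowers purity, and it may also let unconverted cells linger, though nobody has established that. You would lose much of your range for detecting a defect. I'd also suspect that a knockout which merely altered growth in that medium could shift the percentage and pass for a fate regulator.

Order plain DMEM/F12, which has no insulin. Seed each clone on Matrigel in mTeSR with 10 µM Y-27632, starting at 2 million cells per well. Clones can differ, so try 1 and 3 million as well, and compare genotypes at matching near confluence. After 24 hours, rinse and switch to the plain medium with 1 µg/mL doxycycline, adding no serum, growth factors, ITS or standard B-27. Feed daily and harvest at 72 hours, when controls should exceed 95%. Record viable counts beside the percentages, bearing in mind that even the controls will finish with fewer cells than you plated.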